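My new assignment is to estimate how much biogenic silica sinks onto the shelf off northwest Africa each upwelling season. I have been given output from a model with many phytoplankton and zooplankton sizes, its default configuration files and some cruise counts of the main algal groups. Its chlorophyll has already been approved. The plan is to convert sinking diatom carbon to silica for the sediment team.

My flux depends on diatom biomass, which chlorophyll cannot vouch for. If the defaults give all grazers an identical low-prey refuge, minute cells can take over even this shelf, leaving my silica estimate too low.

In that case I will rerun first, letting each grazer eat only from preference-weighted food exceeding 0.012·V^0.27 mmol C/m³, where V is its volume in µm³. That keeps small cells grazed and gives diatoms room. The scaling is still provisional, so I will check the old and new communities against the cruise counts before converting anything.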